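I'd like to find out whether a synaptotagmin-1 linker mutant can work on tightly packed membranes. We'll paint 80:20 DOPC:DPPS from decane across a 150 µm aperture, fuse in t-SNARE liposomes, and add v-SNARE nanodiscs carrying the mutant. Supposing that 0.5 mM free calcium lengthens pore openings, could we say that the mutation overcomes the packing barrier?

Your interpretation assumes that the membrane contains what you put in the vial. A solvent carries only what it can dissolve, so a poorly soluble component gets left behind while the others go on to form a convincing product.

Here the solvent is decane and the straggler is DPPS. Any membrane that forms is likely to have less than you intended, and so may lack the barrier. You could credit the mutant with overcoming something that wasn't there. Switching to soluble DOPS would remove the tight packing altogether.

Deliver the DPPS from water instead. Suspend the lipids at 30 mM total, mix 5 µL with 1 µL of t-SNARE liposomes, and dry the drop over the aperture under vacuum for 60 minutes. Mount the cup, fill it with buffer, and press on its top to clear the plugged hole. Fill the cis chamber, reseal with a brush dipped in plain decane, and exchange the cis buffer. Make DOPS controls identically. Your conclusion is supported if the mutant responds in DPPS while wild-type synaptotagmin-1 responds only in DOPS.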